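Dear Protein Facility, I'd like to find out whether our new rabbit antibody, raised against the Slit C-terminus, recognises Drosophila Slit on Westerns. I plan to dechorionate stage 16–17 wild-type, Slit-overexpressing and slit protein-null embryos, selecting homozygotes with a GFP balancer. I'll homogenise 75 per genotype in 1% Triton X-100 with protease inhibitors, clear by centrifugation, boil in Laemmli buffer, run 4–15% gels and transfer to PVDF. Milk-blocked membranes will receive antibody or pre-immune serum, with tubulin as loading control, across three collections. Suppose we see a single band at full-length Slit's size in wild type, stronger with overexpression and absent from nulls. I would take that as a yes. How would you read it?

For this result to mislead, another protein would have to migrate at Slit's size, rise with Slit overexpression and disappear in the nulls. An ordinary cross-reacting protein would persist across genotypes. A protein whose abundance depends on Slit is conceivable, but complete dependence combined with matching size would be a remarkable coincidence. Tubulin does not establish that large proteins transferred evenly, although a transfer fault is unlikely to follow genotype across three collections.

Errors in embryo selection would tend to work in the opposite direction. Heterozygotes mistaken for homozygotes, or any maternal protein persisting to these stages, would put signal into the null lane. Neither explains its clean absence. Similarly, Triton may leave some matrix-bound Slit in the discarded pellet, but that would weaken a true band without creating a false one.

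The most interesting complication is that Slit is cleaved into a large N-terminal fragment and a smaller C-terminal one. Does the conclusion require that smaller piece to appear? It could be scarce, degraded or left with matrix in the pellet, and a strong full-length band would not distinguish these possibilities. Its visibility in embryo extracts also differs between laboratories, for unknown reasons. A blot like this can therefore mislead when the missing fragment is taken as a measure of cleavage, and anyone studying processing would first need to check recovery under their own conditions.

The stated aim is simply to learn whether the antibody recognises Slit. Full-length Slit contains the region used for immunisation, and in the proposed result enough of it is extracted to be seen even in wild type. The null and overexpression lanes identify that band whatever has happened to the fragment, while pre-immune serum checks for reactivity that preceded immunisation.

The pattern should be read as a yes: the antibody recognises full-length Drosophila Slit on Westerns under these conditions. Go ahead as planned.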